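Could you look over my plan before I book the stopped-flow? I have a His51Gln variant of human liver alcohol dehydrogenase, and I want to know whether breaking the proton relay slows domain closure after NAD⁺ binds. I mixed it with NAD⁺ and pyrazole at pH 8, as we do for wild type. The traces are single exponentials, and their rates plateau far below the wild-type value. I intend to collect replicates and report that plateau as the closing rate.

Spend the booking on other traps. Bound pyrazole must lose a proton and form an adduct. That chemistry is first-order, so extra pyrazole cannot hurry it, and your mutation may have made it the slowest step.

Follow tryptophan quenching, exciting at 295 nm and collecting at 320–340 nm. Mix about 2 µM sites with 0.05–1 mM NAD⁺ plus 4–30 mM trifluoroethanol, which forms no adduct. Repeat with pyrazole and with caprate, which is already ionized, varying both ligands. Treat wild type identically.

For each trap L, with NAD⁺ as A, fit:

k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L])

Provided closure precedes trap binding, its rate constants must be the same with all three. A large loss in k_lim and k_lim/K_A with pyrazole alone therefore implicates pyrazole's chemistry. If the traps agree, your original assay stands.

Extract closing and reopening constants by globally fitting the fastest trap's curves through numerical integration, with a fluorescence factor for each enzyme species. Call them model-dependent estimates, since even that trap may partly limit the rate.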